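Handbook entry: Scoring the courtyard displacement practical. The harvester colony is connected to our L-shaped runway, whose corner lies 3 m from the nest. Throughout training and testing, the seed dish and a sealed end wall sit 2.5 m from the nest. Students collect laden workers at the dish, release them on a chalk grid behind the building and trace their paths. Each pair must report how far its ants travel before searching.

1. Check the route the ants actually walked. When it includes a corner, a sharp turn after release may be a change to the next leg's bearing, and later headings must be tested before scoring search. Here the wall stands before the corner, so the ants have walked only a straight line and standard scoring applies.

2. Mark search onset at the first turn of more than 60° that persists for 20 cm or longer. The persistence rule keeps brief wobbles and seed handling from being counted.

3. Measure the straight distance from release to that mark. This shows how far the ant got, without adding length for her side-to-side weaving.

4. Leave the rest of the trace out of this measurement. With no further leg to retrace, it needs no comparison with the runway's other arm.

5. List separately any ants that left the grid without turning, because their search onset was not seen.

6. Report the median, range and number of ants, so that pairs can compare their results.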